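Immunologists often need to measure how much of one protein fragment a cell displays, so they divide its signal by the total of the surface molecule carrying it. But a flood of tightly binding fragments can raise that total, probably because fragments are normally scarce, and the increase is understated.

In protein interaction screens, people divide each pair's light output by control signals to allow for abundance. Background can climb more slowly than that divisor, so abundant partners get buried. Both corrections import the behaviour of the reference into the answer.

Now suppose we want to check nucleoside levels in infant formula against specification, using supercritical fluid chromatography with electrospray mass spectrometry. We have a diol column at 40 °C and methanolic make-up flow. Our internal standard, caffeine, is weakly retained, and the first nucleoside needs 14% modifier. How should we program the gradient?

Notice that our reference can be measured under different conditions from our targets, and whatever disturbs it alone will disturb every quotient. Caffeine is our surface total, our control signal. Start low to retain it, and it emerges in mostly CO2, where areas can be erratic, probably because the spray pulses. Make-up flow and steady retention times are no assurance. Unlike those two biases, this error goes either way, so good batches could fail and poor ones pass, and no fitted line will repair it.

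So let the first analyte set the start. Begin a few points below it, at about 10%, and ramp to 50%. The support for this is preliminary, so inject spiked formula extract six times each from 10% and 2%, comparing scatter in raw areas and ratios. Keep the higher start if caffeine steadies and clears the solvent front, and the early nucleosides stay resolved.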